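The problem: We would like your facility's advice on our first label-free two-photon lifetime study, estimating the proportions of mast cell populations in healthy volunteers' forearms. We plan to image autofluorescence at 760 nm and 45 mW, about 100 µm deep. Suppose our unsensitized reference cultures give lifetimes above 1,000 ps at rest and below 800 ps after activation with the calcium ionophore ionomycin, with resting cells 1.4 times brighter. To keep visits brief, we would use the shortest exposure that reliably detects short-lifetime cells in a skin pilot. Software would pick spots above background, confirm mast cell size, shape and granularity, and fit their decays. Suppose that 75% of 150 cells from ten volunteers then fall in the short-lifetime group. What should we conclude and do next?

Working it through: Taken at face value, this says three quarters of mast cells in healthy skin are activated, which would be surprising. What else could give that count?

The laser might activate or damage cells, but brief exposures make that a less attractive explanation for such a large majority. Pigmented macrophages can have short lifetimes, and your shape checks should remove some, though probably not all. Skin mast cells also carry IgE and live in different surroundings from your cultures, so a short lifetime need not mean what it does after ionomycin. That limits the label we can attach, but there is an earlier question of whether the proportion itself is right.

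The exposure is chosen to just detect short-lifetime cells, and only spots above background are ever classified. This seems safe because resting cells are 1.4 times brighter, so anything that catches the dim group should catch both. But that ratio comes from culture. In dermis, metabolism, granule contents and pigment could erase or reverse such a modest advantage, and long-lifetime cells must stand out against fluorescent elastin and collagen. Lifetime alone does not fix brightness, which also depends on how much fluorophore is present.

If the populations were equal and you detected every short-lifetime cell but only a third of the others, you would get exactly 75%. Checking morphology cannot recover cells that were never picked, and more volunteers would reproduce the bias. Nothing in the pilot establishes that long-lifetime cells are detected equally well. I cannot say that they will be dimmer, but I consider it a substantial risk.

For now, I would conclude only that 75% of detected cells have short lifetimes. Before fixing the exposure, image the same fields in a few volunteers with several times as many frames at unchanged power, and compare the cells found in the initial frames with those in the full sum. If extra long-lifetime cells emerge while the original cells keep their lifetimes, the brief protocol was undercounting them. Run the study at the exposure where the proportion stops changing.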